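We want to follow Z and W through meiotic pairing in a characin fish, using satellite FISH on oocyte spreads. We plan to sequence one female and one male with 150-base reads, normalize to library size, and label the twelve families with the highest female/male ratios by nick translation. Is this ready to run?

Your ranking uses whole-genome totals to ask about one chromosome pair. A total hides where things are, and when most of it comes from elsewhere, it mostly reports on that background.

Here the background is autosomal copies. They can flatten a real W enrichment to a ratio near 1, while a large autosomal cluster in your one female can top the list. You could end up following the wrong bivalent, having discarded families that mark opposite arms of Z and W.

The ratio misses good probes, so change the list first. Give at most six places to biased families (ratio at least 2, no male reads, or ratio below 0.75), most abundant first, keeping rare female-biased ones as possible W-exclusive probes. Fill the rest with highly and moderately abundant tandem families, whatever their ratios. Map them in several fish of each sex before using your oocytes.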